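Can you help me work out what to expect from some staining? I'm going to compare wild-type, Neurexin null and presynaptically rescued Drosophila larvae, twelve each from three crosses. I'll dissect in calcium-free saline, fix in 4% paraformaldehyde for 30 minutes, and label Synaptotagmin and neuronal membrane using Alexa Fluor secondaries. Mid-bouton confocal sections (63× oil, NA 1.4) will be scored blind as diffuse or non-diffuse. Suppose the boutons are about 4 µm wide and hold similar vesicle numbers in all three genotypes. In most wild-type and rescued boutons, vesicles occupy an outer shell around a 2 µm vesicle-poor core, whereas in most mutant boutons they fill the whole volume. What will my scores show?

Your scores depend on whether a vesicle stays in its usual neighbourhood until you image it. During dissection, cut nerves may fire, but calcium-free saline largely prevents evoked fusion. The vesicle therefore stays in its cluster, with Synaptotagmin in its membrane, and occasional spontaneous release removes very little of the pool. As paraformaldehyde arrives, a few more vesicles may fuse, but these exposed terminals fix quickly. To erase the pattern, a substantial share of the vesicles would have to move into the core or to the surface in that interval, which is unlikely with a prompt dissection. After 30 minutes of crosslinking, their proteins should stay in place through permeabilisation, staining and mounting.

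The other concern is optical blur, since a vesicle about 40 nm across is far too small to resolve. However, you are scoring the distribution of the whole population. Your objective should give roughly 0.25 µm lateral and 0.6 to 0.8 µm axial resolution with a pinhole near one Airy unit. A 2 µm core is much larger than either, so a mid-bouton section will exclude most light from the shell above and below it. Blur would begin to hide the core if it were around a micrometre or smaller, and it will not carve a hole in a uniformly filled bouton. A glancing section could make a shell look solid, but your membrane label lets you find the widest plane.

You should see mostly non-diffuse scores in wild-type and rescued larvae, with a bright Synaptotagmin ring roughly 1 µm thick around a dim centre, and mostly diffuse scores in the nulls, whose boutons will look like filled discs. The diffuse fraction should thus rise clearly in the mutant and return towards wild type with rescue. Similar vesicle numbers will not obscure this, because your score reports where the vesicles are.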